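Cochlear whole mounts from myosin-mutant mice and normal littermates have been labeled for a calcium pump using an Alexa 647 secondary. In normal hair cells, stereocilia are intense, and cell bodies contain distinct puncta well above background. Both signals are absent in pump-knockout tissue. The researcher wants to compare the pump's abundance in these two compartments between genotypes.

1. What should be checked first? Check that the faintest relevant compartment shows specific signal in wild type. These cell bodies do, since their puncta disappear in the knockout.

2. When would tyramide amplification be warranted? It would be warranted if normal cell bodies were blank, leaving any mutant loss invisible. Here it would add background and blur the puncta.

3. How should the comparison proceed? Keep the conjugated secondary, image both genotypes at matching unsaturated settings, subtract background, and compare stereocilia and cell bodies separately, treating each mouse as a replicate.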